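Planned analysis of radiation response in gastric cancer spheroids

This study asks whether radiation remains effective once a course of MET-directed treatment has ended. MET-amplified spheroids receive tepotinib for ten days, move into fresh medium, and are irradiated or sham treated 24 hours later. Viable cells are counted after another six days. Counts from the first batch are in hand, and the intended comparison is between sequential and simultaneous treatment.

An arm will count as sequential only if MET activity is verified during the assay. Changing the medium may leave the kinase suppressed, in which case both schedules would really test simultaneous treatment. Evidence for such persistence is narrow, so we will measure it in these spheroids.

Sham spheroids handled identically will be lysed 0, 1, 3, 7 and 15 days after transfer, covering irradiation and counting. We will divide phospho-MET by total MET, subtract the ratio for continuously treated spheroids, and divide by the gap between untreated and continuously treated ratios. A score near one indicates recovery. Downstream phospho-AKT is unsuitable because bypass signalling can restore it while MET stays silent.

At the first recovered time point, we will irradiate with and without tepotinib, alongside untreated, continuously treated and freshly transferred spheroids. Counts will be expressed against both starting numbers and shams. Tepotinib tolerance will be retested, because it may reverse during the wait.

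Killing without tepotinib at that point will support independence from MET inhibition. If tolerance and radiation sensitivity disappear together, we will report the question as unresolved.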